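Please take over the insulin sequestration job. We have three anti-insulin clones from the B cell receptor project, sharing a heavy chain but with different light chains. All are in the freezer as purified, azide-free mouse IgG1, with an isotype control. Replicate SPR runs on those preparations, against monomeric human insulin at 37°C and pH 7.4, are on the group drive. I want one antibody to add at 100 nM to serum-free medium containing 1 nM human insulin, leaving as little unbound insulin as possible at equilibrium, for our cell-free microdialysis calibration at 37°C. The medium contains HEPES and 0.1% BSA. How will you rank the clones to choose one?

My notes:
What counts here is free insulin once everything has settled. An IgG at 100 nM supplies 200 nM of sites, and 1 nM insulin barely dents that, so the unbound fraction is approximately KD divided by the sum of KD and 200 nM. A KD of 1 nM would leave about 0.5% free, while 20 nM would leave about 9%. Tighter binding keeps paying off despite the antibody excess, and off-rate has no separate claim in an equilibrium measurement.

Do the SPR numbers describe the insulin in this tube? Insulin forms dimers and zinc hexamers at much higher concentrations, which could let a bivalent antibody look deceptively strong. At 1 nM it is monomeric, just as in the SPR runs. Species and temperature match too, and HEPES medium should sit near the same pH. The measurements were made on these very IgG preparations, so nothing has to be inferred from how the clones behaved as B cell receptors.

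Different light chains could bring different polyreactivity, which would matter among serum proteins or cell debris. Here the only abundant protein is BSA, at about 15 µM. It would have to bind the combining site itself with micromolar affinity or better to compete appreciably, and nothing stated suggests that it does. Any weak binding of insulin to albumin would be common to all three clones, while the carrier usefully limits losses to plastic.

Then there is whether the antibody stays available. With no cells, there are no Fc receptors, insulin receptors or uptake to reorder the candidates, and no serum proteases are being added. All three share an isotype and size, so the dialysis membrane should retain them alike. Small differences in active fraction would matter only in a near tie, when either choice would serve.

I'll rank by mean KD across the existing SPR replicates and take the lowest. The conditions correspond closely enough that I have little doubt about choosing from those files without further bench work.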